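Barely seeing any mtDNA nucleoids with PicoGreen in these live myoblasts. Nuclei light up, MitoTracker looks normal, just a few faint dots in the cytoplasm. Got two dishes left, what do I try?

Try the imaging first, since that costs no dish. Nucleoids are far dimmer than nuclei, so let the nuclei saturate, use a 60x or 100x oil objective and focus on thin cytoplasm using MitoTracker to limit bleaching.

If they're still faint, understaining is likeliest. Give one dish 3 µL of PicoGreen stock per mL of medium for an hour at 37°C, rinse and image promptly in warm, phenol red-free medium. Leave out MitoTracker in case it's dimming the signal.

If that fails, try SYBR Gold at 1:10,000 for 30 minutes on the last dish. You can still fix either dish afterward in 4% formaldehyde and stain for TFAM or DNA with antibodies. Plentiful puncta would point to dye loading, while few would justify checking mtDNA copy number by qPCR.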